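# Exclude Cmss1 and Cdk8 before subclustering mouse single-cell data

In droplet single-cell RNA-seq of mouse glia, Cmss1 and Cdk8 can run higher in one library across cell types, enough to show up at a twofold cutoff, and distort subclustering. The usual mitochondrial, ribosomal, sex and dissociation gene lists miss them, and the shift can survive ambient RNA correction. Your best bet is to exclude both from the variable features, which costs little and needs no prior test.

With one pooled library per condition, the shift looks like a condition effect. That is not a like-for-like comparison, because the animals and preparation change along with the condition. A technical artifact is one possible cause, and real expression tied to individual mice or genotype is another. The following exclusion list is workable either way, though not shown to outperform other lists.

1. Put your usual exclusions in `exclude`, checking symbols against your annotation. For transgenic animals, add the overexpressed gene and its pseudogenes.

2. In Seurat, run this on each cell type after `SCTransform` or `FindVariableFeatures` and before PCA. It keeps all counts and also excludes two noncoding RNAs that can add unwanted variation.

```r
exclude <- c(exclude, "Cmss1", "Cdk8", "Gm42418", "Malat1")
VariableFeatures(obj) <- setdiff(VariableFeatures(obj), exclude)
```

If clusters still split by library, look for genes shifting the same way between libraries in every major cell type, starting at an absolute log2 fold change above 1. Excluding scattered, unrelated hits is the first thing to try, but keep coherent programs such as an interferon response, which may be real.

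Mixed-sex pools can also contain a small, stress-marked cluster confined to one sex in one library. Sex, individual animals or handling could be responsible. Assigning sex from Xist and Y-linked counts, removing that cluster and reporting the removal is workable. Discarding every cell without a clear sex can remove about a third of your cells, though these tend to be low quality.

The two-gene shift is known to occur in cortical astrocytes, microglia and oligodendrocytes from four-month-old non-carrier littermates of SOD1(G93A) mice, using 10x 3' v3.1 chemistry and GRCm38 with GENCODE M8. It does not affect every library, and the usual list is enough where both genes are flat. Watch for it in other tissues, chemistries and annotations too. Keep the genes when they are your subject, and use replicate libraries to separate condition from batch.

By default, leave Cmss1 and Cdk8 out of the variable features, keep their counts, and do not report either as a condition effect without replicate libraries.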